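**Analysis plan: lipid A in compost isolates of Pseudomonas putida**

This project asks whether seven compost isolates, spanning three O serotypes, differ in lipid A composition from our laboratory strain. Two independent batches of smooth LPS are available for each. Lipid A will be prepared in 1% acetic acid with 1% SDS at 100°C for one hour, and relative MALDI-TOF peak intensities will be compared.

Because related strains can resist cleavage yet give clean spectra, we will first verify that treatment removes each isolate's ladder on silver-stained SDS-PAGE, against an equal untreated load. Where it remains, acid and SDS will both rise to 2%, then 4% if necessary, with hourly gel samples over four hours at 100°C. Each isolate will receive the mildest effective treatment, since excess damages lipid A. After any escalation, we will hydrolyze the second batch in 1 M acetic acid (100°C, 1.5 to 4 hours) and require agreement between spectra before interpreting differences.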